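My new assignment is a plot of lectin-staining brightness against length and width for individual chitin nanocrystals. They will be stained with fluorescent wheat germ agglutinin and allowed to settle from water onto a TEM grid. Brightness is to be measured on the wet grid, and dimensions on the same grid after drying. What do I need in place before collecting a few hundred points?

The natural first attempt would be to overlay the two images and measure whichever rod lies closest to each spot. But every point on my plot needs both measurements from one crystal, and there is a drying step between them. Under that treatment, GFP-labeled bacterial cellulose nanocrystals deposited from water change places and tend to cluster. If chitin does so too, I would be plotting one particle's brightness against another's size.

Could I dry first and measure everything afterward? The cellulose crystals lose much of their fluorescence that way, and I don't want to stake my main measurement on this dye being different.

For the cellulose, deposition in 1% gelatin cuts down clustering and lets the same crystals be found again. I can't assume that lectin-coated chitin shares either the trouble or the cure, so I need a small comparison first.

1. I'll start with stained crystals at 0.002 mg/mL, mixing half 1:1 by mass with 2% food-grade gelatin and half 1:1 with water.
2. Both tubes will get 15 minutes at 45 °C and then cool to room temperature.
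3. I'll load matching finder grids with 5 µL each, leave them for 2 minutes, and blot.
4. On each wet grid I'll map roughly 20 spots, all in the openings, since background from the bars would contaminate my intensities.
5. After drying, I'll return to those positions in the TEM and tally the crystals that are in place and free of clumps.
6. I'll also check that their edges are sharp enough to measure width.

Only confident matches to apparently single crystals will go on the plot. I'll book the two-grid session first, and adopt gelatin if it gives more matches with measurable edges. If water holds the positions reliably and does equally well, I'll collect the full set from water.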